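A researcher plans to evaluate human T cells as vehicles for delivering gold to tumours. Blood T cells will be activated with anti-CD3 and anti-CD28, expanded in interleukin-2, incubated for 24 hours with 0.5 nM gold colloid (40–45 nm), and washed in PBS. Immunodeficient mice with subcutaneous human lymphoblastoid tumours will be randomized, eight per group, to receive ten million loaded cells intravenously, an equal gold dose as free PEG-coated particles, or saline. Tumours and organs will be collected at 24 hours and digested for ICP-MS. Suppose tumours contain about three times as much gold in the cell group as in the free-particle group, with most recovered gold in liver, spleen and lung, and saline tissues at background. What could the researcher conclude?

ICP-MS measures gold regardless of what carried it, and the saline group shows only that the gold came from the injection. If the conclusion were wrong despite clean controls, the unseen step would lie between loading the cells and their arrival in the tumour.

One possibility is that loading kills the T cells or impairs their migration. However, gold colloid of this size at 0.5 nM is generally well tolerated by cells, and the direction of the error matters. Dead or poorly migrating cells would lodge in the lung or be cleared by the liver and spleen, lowering tumour delivery. To create a false advantage, their released gold would have to reach tumours three times as well as particles coated for long circulation. That is unlikely, since uncoated gold and debris are rapidly taken up by phagocytes. The same argument applies to loose colloid surviving the washes. Heavy lung, liver and spleen uptake is also normal for healthy infused T cells, so it does not indicate damage.

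Another possibility is that the extra gold sits in blood within the tumour vessels. Blood makes up roughly a few percent of tumour volume, so the cell group would need a much higher circulating gold level at 24 hours. Infused T cells mostly leave the blood quickly, whereas PEG prolongs particle circulation, so residual blood is more likely to favour the free particles.

The researcher can therefore conclude that loading into T cells delivered about three times as much gold to these tumours at 24 hours as the same dose of free PEG-coated particles, supporting their use as carriers in this model. Delivery is improved but not tumour-selective, since most gold still goes to liver, spleen and lung. The result does not establish antigen-specific homing, full retention of T-cell function or therapeutic benefit.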